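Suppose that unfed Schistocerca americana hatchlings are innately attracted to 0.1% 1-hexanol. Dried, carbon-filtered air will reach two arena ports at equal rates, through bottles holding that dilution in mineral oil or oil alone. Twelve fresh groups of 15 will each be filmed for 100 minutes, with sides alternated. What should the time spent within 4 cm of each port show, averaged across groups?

The comparison depends on whether your two ports differ in anything besides hexanol. Humidity would be an obvious candidate for small, unfed hatchlings, but both streams start dry and pass through mineral oil, which adds essentially no water. Flow and any background odor from the oil are matched too. A fixed preference for one side, perhaps from lighting, should cancel with six groups in each orientation.

One thing that doesn't cancel is the loss of hexanol as air strips it from the oil. How quickly that happens depends on your oil volume and flow, and a small volume under fast flow could weaken the stimulus late in the run. To erase the preference, though, it would have to fade before the animals had much chance to respond. With fresh solution for each group and a reasonable reservoir, some dilution of the effect is more likely than its disappearance.

Hatchlings may also settle near one another, so a cluster could exaggerate or reverse the result in a single run. That attraction has no reason of its own to favor the control port across twelve fresh groups, and it mainly adds scatter.

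Given the innate attraction you are assuming, you should see more time spent within 4 cm of the hexanol port than the oil-only port, averaged across groups, with the preference following the odor when sides switch. Individual groups may disagree, and much of the time may be spent outside both zones. The size of the difference can't be predicted from these details.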